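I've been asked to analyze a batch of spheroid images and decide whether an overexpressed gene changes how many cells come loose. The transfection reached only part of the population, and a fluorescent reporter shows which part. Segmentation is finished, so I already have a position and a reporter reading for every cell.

My first need is a separate reporter-only culture with comparable spheroid size and uptake. The negatives in these images can't stand in for it. They live beside expressing cells and might do most of the detaching, in which case a gene that promotes shedding would appear to prevent it.

For each transfection, I'll calculate the fraction detached and take test minus control for the whole population, then for positives, then for negatives. I'll state the population result before saying which cells account for it.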